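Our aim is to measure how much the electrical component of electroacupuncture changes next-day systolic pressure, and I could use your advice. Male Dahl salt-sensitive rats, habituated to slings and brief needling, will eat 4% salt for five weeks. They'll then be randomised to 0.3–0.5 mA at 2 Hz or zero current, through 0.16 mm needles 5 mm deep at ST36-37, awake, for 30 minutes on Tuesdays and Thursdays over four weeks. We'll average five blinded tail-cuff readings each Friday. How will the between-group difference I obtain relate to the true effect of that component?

Electroacupuncture combines the mechanical stimulus of a needle with repeated electrical activation of nearby sensory fibres, here mainly those of the deep peroneal nerve. Your groups share the needles, sites, depth, restraint and schedule, so they differ only in the current.

Might needling ST36-37 lower pressure by itself? An unmanipulated fine needle gives little sustained input, so I'd expect any effect to be small. More importantly, both groups receive it. An active sham would matter if you wanted the effect of the whole procedure against no treatment, but you are asking what current adds to needling, and zero current through identical needles is exactly the comparison for that.

Your between-group difference should therefore estimate the electrical component's true next-day effect without systematic bias, subject to animal variation and tail-cuff noise. Randomisation balances the salt-driven rise, habituation limits restraint stress, and blinding protects the readings. Treat each rat's five-reading average as one weekly observation, account for repeated measures, and report the difference with its confidence interval.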